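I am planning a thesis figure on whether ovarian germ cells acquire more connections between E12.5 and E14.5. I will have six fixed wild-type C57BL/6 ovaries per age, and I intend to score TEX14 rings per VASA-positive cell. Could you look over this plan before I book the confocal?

Please add a RacGAP antibody. TEX14 misses about half the RacGAP rings at your first age but catches about 90% at your second, so your figure would show growth that a RacGAP count lacks.

Score each marker independently, because insisting on both also halves the early number. Whether the RacGAP-only rings are developing bridges or fleeting midbodies is unresolved, so neither number alone tells you that connections have changed. Plot both per germ cell, give the percentage of RacGAP rings with TEX14, and frame the figure around ring labeling.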